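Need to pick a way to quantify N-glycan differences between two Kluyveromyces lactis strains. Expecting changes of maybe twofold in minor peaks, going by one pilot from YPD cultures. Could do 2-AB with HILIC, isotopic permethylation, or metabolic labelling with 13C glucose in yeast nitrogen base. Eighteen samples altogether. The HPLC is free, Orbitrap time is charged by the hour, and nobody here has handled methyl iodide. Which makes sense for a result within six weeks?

Go with 2-AB and HILIC. Each glycan carries one fluorophore, so peak areas give relative molar amounts, and twofold changes are comfortably measurable in resolved minor peaks. Repeats also cost you no instrument fees.

Stay with YPD, since the pilot difference may depend on it, but process a medium blank because yeast extract contributes mannans. Use independent cultures harvested at the same growth phase. Release glycans from 50 to 100 µg of denatured protein with PNGase F overnight, clean up on graphitised carbon and dry. Label in 10 µL of 0.35 M 2-AB and 1 M picoline borane in 30% acetic acid in DMSO for two hours at 65 °C, then remove free dye by HILIC extraction.

On an amide column, start with 75 to 50% acetonitrile against 50 mM ammonium formate, pH 4.4, over about an hour, exciting at 330 nm and reading at 420 nm. Randomise the order, and include a dextran ladder and a pooled sample every six injections. Compare log-transformed relative areas, naming the pilot's peaks of interest beforehand.

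Spend the first two weeks growing cultures and preparing one sample in triplicate. If your minor peaks vary by less than about 15% and stand at least ten times above noise, carry on. Otherwise, load more or flatten the gradient. Inject in roughly 70% acetonitrile, since watery samples broaden peaks. Run all eighteen in weeks three and four, leaving two weeks for repeats and one short Orbitrap session to assign the peaks that change. K. lactis glycans can carry terminal GlcNAc, so retention alone won't identify them.

If key peaks coelute, LC-MS of the same 2-AB samples is your fallback. Isotopic permethylation is better when many overlapping species differ in mass, but learning to handle methyl iodide safely would eat into your six weeks. Labelling with 13C glucose suits turnover questions, and here it would mean paying for MS time and switching to a medium that might erase your effect.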